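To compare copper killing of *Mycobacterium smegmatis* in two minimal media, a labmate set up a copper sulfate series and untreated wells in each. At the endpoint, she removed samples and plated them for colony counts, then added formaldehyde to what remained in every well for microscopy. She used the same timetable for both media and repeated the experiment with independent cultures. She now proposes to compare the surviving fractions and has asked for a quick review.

Go ahead and compare the surviving fractions. For each medium and dose, calculate log10(copper-treated count / untreated count), then compare the media across independent cultures, treating counts below detection as bounds.

Aldehyde timing matters when living cells receive a sublethal dose before or during copper exposure, because the same compound may sensitize on one schedule and protect on another. Such experiments need both schedules. Her formaldehyde went in after the samples were plated, so the cells she counted never encountered it. One timetable is appropriate, and no additional arm is needed.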